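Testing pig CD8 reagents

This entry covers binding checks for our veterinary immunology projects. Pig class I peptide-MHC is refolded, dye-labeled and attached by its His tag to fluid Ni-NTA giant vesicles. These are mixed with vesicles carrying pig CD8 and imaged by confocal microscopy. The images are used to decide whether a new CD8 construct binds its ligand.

1. Image the MHC vesicles alone at the working loading. Mouse and human class I preparations can adhere and accumulate without a receptor. That evidence comes from one laboratory, so pig proteins need their own check.
2. Image CD58 alone too, since it shows how an inert coat looks.
3. Divide contact intensity by the sum of both free-membrane intensities, after background subtraction. Overlap gives 1, so any excess reveals self-binding.
4. Mark CD8 vesicles with another color and score mixed pairs separately, because bright MHC–MHC junctions could make inactive CD8 look functional.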